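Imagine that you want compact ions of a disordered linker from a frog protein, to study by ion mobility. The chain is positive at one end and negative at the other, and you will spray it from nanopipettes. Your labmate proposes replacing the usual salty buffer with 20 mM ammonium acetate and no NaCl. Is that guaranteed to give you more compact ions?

No, although it is the right thing to try first. If you keep the salt, you risk losing the ions you want. We know this from acetylated α-synuclein in nanopipettes, where NaCl can nearly abolish compact ions and extra ammonium acetate alone can enlarge the cross section. Salt probably loosens the attraction between the ends. Your linker has its own charge pattern, however, and could respond differently.

So spray the dilute sample and one saltier sample, holding pH, emitters and settings constant. Keep the dilute buffer unless the saltier one yields more compact ions.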